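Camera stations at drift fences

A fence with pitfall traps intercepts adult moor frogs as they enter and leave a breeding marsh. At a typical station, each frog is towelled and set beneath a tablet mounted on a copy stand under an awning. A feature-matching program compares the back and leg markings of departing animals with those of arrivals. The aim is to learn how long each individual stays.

Each such image records both pigment and the way light falls on the animal. Muscles and skin bumps cast tiny shadows even under an awning, and the program treats their edges as pattern. Towelling leaves this relief in place. A stand fixes the camera's position, but a crouching frog still conceals its leg bars.

The station therefore needs a plain dish of clean, amphibian-safe water and a second worker. This worker takes the rinsed frog by the ankles and briefly lowers it, back uppermost, until it is just covered. The legs are eased rearwards without twisting or full extension, with the shin markings left visible. The operator shoots straight down, without flash, once the surface settles. Immersion suppresses shine and relief shadows, and the hold makes arrival and departure poses comparable.

Evidence across cameras and species is thin. Before calculating lengths of stay, run independently confirmed recaptures against a full-sized catalogue and see how far down the candidate list their partners appear.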